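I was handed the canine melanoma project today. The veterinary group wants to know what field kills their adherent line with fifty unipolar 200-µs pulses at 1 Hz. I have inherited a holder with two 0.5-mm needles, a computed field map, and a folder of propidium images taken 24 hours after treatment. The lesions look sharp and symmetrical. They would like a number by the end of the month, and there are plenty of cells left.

I could lay the map over these images, but neat lesions do not tell me that the answer would be right.

My first concern is the pulse length. From about 100 µs upward, a lethal train can blanket a thin cathode in gas. The map assumes uniform liquid, so it may be wrong even at the anode. Voltage lost across bubbles would tend to raise the apparent threshold, but local errors could go either way, and I cannot correct for them.

My second concern is the day-long wait. Detachment and repopulation can pull the border inward while keeping it symmetrical. With a field going roughly as 1/r, a retreat from 0.5 to 0.4 mm would add about 25%.

I therefore need fresh plates. I will pair a 1.2-mm cathode with a 0.5-mm anode at 2.2 mm between centers, lowering the field at the cathode surface. Then I will recompute the map at 1 V for the real electrodes, well, and liquid depth, about 5 µm above the plastic.

I will use medium containing 25 mM HEPES and adjust the voltage until the border lies 0.3–1 mm from the electrode. Propidium goes in at 2–4 hours, once reversibly injured cells have resealed. Because cells can peel near the cathode, I will take r from the anode center, at right angles to the electrode axis. The threshold is the applied voltage times the field per volt at r.

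Other labs report mixed results, and the bubble fix has only qualitative support, so I need my own checks. I will look for gas at my highest voltage and put a thermochromic sheet under the tips to check heating. I will stain separate wells out to 24 hours and adopt the time with the largest lesion after resealing. A second voltage should shift the border without changing the threshold.

My report will limit the number to this pulse duration, count, and rate. Tumor tissue needs its own validation.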